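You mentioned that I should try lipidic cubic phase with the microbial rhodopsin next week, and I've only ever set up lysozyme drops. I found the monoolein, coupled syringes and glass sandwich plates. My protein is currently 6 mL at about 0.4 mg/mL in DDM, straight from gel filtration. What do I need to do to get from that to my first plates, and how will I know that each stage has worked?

1. Concentrate to about 20 mg/mL (at most 120 µL), using a 100 kDa filter to limit DDM buildup, which disrupts cubic phase. If the flow-through is coloured, use 50 kDa, preferably polyethersulfone, which tends to pass DDM better than regenerated cellulose. Concentrated protein may still hold some back, so watch for this in step 3. Spin clear and check that the A280 to retinal absorbance ratio is unchanged.
2. Melt monoolein at 42 °C. Load 15 µL against 10 µL protein, avoiding bubbles, and mix at room temperature for about 100 passes. Practise with buffer first.
3. Look for a transparent, stiff, coloured gel that is dark between crossed polarisers. Persistent cloudiness suggests excess water, so add a little monoolein. Birefringence suggests too little water or excess DDM.
4. Dispense 50 to 200 nL boluses, immediately cover with 1 µL screen, and seal.
5. Store dark at 20 °C, checking for coloured crystals over several weeks.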